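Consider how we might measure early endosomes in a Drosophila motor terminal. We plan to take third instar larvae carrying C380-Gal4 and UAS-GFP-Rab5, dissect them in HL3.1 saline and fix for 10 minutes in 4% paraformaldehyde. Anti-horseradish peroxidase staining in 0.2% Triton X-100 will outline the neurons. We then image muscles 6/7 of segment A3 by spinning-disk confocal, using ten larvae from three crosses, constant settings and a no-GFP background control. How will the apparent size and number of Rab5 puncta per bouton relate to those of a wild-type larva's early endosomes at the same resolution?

I am relying on GFP-Rab5 to report endosomes without changing them. That approach is most comfortable in large cultured cells, where I can choose weak expressers and resolve many separate compartments. Here, Gal4 drives extra Rab5 throughout larval development, on top of the native protein, into boutons only a few micrometres wide.

Rab5 itself controls early endosome fusion, recruiting tethers and promoting its own activation. Extra wild-type protein can therefore merge and enlarge compartments, even without an activating mutation. For this to be negligible, expression would need to stay near native levels, whereas a severalfold excess is a reasonable rough expectation for Gal4/UAS. That is enough to affect exactly the two quantities I want. Constant settings and a no-GFP control cannot reveal the change.

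I also have to consider detection. Many native endosomes will be near or below the diffraction limit, so heavier labelling makes them look larger at a fixed threshold. It could reveal some faint ones, but extra cytosolic GFP will hide others, and bright neighbours will merge. This makes number less predictable than size, although fusion also pushes it downward.

I expect larger, brighter puncta, and probably fewer distinct ones per bouton, than wild-type endosomes would give at the same resolution. I would not report these as native values. For those, I would use Rab5 tagged at its own locus, ideally heterozygous and checked for function, or a validated anti-Rab5 antibody. Staining driver-only and GFP-Rab5 larvae side by side with that antibody would show how large the distortion is.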